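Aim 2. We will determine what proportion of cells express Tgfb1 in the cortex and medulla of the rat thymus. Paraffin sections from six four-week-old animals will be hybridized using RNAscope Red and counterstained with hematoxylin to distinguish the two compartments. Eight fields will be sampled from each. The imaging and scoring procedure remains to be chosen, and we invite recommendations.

Reviewer's comment: The regions being compared differ in how darkly they stain, and that affects how easily a label can be seen in each. Weak signals drop out first where the background is heaviest, so a difference in visibility can be reported as a difference in biology.

Thymic cortex is a nearly solid mass of small nuclei, while the medulla is paler and looser. In mouse marrow, similarly crowded nuclei hide red Tgfb1 dots in brightfield, leaving large, strong expressers such as megakaryocytes to dominate. That evidence is qualitative and from another tissue, so for thymus I can only suspect the same. If it holds, the cortex would be undercounted more, creating or exaggerating a medullary enrichment.

Fortunately, the red reaction product fluoresces, so checking costs no extra sections. I recommend recording every field in brightfield and through a TRITC/Cy3 filter before classing any cell as negative. Use the first image for compartments and outlines and the second for dots, with confocal imaging if cells overlap badly. Derive thresholds from a dapB negative control at the same settings, and include a positive probe.

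Then score the same cells both ways, and report for cortex and medulla separately what share of fluorescence-positive cells brightfield misses. Unless both shares are negligible, base the comparison on fluorescence.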